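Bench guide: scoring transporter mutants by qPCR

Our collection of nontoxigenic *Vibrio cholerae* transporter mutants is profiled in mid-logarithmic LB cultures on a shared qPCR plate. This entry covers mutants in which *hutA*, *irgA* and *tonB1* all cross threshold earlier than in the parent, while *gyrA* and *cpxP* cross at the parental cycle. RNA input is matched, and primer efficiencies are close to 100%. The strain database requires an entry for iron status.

Fur targets rise together when cells sense too little iron. The misleading case occurs when efflux loss activates Cpx and lifts *hutA* alone. Here *cpxP* is unchanged and the other targets rise too, so the standard interpretation applies.

1. Subtract the *gyrA* Ct from each target Ct to correct for input.
2. Subtract the parental difference from the mutant difference to obtain ΔΔCt, then calculate 2^(−ΔΔCt) to express the fold change.
3. Enter Fur derepression consistent with iron limitation in LB, naming the medium because iron supply depends on it.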